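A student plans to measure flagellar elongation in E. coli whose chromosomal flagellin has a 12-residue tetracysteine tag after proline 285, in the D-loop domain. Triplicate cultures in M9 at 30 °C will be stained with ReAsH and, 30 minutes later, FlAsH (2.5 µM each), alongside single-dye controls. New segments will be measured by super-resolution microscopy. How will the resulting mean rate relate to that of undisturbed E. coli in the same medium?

I'll begin with the tag, because every subunit carries it. Flagellin travels largely unfolded through the filament's central channel, and its conserved ends handle export and polymerisation. Position 285 lies in the exposed, variable region, which tolerates sizeable insertions. Twelve residues add only about 2% to a protein of roughly 500, and the cysteines bypass the oxidising periplasm during export. A substantial slowdown would require a folding or transport defect, which seems unlikely at this site. Comparing swimming and filament lengths with the parent would reveal one.

Next I wonder what else the stains do. Biarsenicals can enter cells and bind thiols, while their dithiol ligands and DMSO carrier could disturb the proton motive force that drives export. But the arsenic is supplied complexed, the dose is only 2.5 µM, exposure is brief, and the outer membrane limits entry. The carrier should be well below 1% with ordinary stocks. Dye on the filament binds after assembly, on the outside, so it shouldn't obstruct the channel. I would expect a small effect at most.

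Then there is the handling between colours. Free ReAsH must be removed so that new subunits remain available for FlAsH, and vigorous pelleting or pipetting can snap filaments. Gentle washing in warm M9 should preserve most of them, and a few minutes' interruption would be a modest part of the interval. Binding is tight enough that old segments should stay red without a strong dithiol wash. The coverslip and intense imaging light come after the growth being measured, so they cannot slow it.

I therefore expect the mean to approximate that of undisturbed cells in M9 at 30 °C, for filaments of comparable length. The student should divide by the actual interval between labels and count intact filaments with no extension as zero, giving an average that includes natural pauses.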